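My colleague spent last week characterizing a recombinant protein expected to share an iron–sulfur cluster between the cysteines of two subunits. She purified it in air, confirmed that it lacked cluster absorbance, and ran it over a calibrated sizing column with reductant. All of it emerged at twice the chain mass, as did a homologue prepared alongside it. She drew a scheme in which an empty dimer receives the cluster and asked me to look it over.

My review is that the first species in her scheme remains unassigned. She has shown that cluster is absent, but the site could hold a colorless metal that links the chains. Reductant would not reliably dislodge it, and the homologue could have acquired the same passenger.

Her priority should be thorough stripping, using 100 mM dipicolinic acid with 25 mM MOPS at pH 7.0 for a night at room temperature. She should then repeat the reducing run with stripped and original material at the same concentration. If monomer appears, her scheme probably starts from twice the correct size.

Two further results would justify redrawing it. Replacing the bridging cysteines with alanines should give a monomer regardless of chelation, with folding verified by NMR or circular dichroism. Rebuilding the cluster without oxygen, once the chelator is gone, should turn some stripped protein into colored dimer while leaving the mutant unpaired.

Support for this explanation is narrow and comes from work in vitro, with the metal only inferred. She can check it by elemental analysis before and after stripping. If demonstrably metal-free protein and the mutant both stay dimeric, her drawing can stand.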